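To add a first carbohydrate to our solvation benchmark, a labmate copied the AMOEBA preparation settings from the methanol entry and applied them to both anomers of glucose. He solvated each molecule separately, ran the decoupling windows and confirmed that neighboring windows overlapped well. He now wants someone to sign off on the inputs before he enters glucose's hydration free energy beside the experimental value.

Hydrogen-bond strength in AMOEBA depends partly on oxygen quadrupoles, which help describe lone pairs. The methanol settings cut these to 60–70% on hydroxyls. Repeated across glucose, that cut makes hydration some 4–6 kcal/mol less negative than the commonly quoted value, however well the windows overlap. He should reinstate the unscaled gas-phase oxygen quadrupoles, confirm them in the final file and rerun, leaving methanol scaled. His entry should note that the experimental value is uncertain and that these parameters suit dilute glucose, at the expense of poorer diffusion in concentrated solution.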